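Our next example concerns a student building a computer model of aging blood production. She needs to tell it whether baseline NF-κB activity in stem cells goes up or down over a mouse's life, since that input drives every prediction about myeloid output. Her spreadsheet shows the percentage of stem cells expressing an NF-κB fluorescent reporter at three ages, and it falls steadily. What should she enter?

Entering that trend could reverse her predictions. Signaling can climb as positives dwindle, possibly because mild activity stays invisible and intensely activated old cells stop being stem cells. She should take her input from fresh endogenous measurements: phospho-p65 in pooled stem and progenitor cells, with Il6 mRNA and surface IL-6R and TLR4 in stem cells. The spreadsheet becomes interpretable only after she checks, across ages, that LPS plus Pam3CSK4 still induces fluorescence and whether positive cells replate worse than negative ones. Even then, exit remains a model assumption until she traces their fate.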